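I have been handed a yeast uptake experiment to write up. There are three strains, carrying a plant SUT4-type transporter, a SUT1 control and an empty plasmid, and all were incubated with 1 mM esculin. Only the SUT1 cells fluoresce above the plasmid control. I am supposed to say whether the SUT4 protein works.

These readings come from dye accumulating over background, and at 1 mM a working low-affinity carrier may add nothing visible. High-affinity SUT1 cannot rule that out. I'll repeat at 8 mM, pH 5, with matched empty-plasmid cells, then check that 20 mM sucrose inhibits more than glucose or sorbitol does. Evidence for these conditions is thin and varies between labs, so I'll also compare 1, 2 and 4 mM myself. If everything stays flat, I need radiolabelled sucrose before writing "inactive".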